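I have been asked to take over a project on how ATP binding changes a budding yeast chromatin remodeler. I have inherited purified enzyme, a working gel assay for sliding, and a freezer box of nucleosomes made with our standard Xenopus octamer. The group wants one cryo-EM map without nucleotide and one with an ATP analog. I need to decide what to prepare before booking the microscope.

Data like these usually come from frog nucleosomes because everyone stocks them. Yeast histones have diverged, though, and a yeast enzyme can slide the frog substrate while mostly sitting in a ground state. Yeast INO80 runs tens of times slower on it, and its structural response to nucleotide is hidden. My two maps could look alike simply because of the octamer.

So my first job is to make yeast nucleosomes. Yeast H4 is hard to produce, and for INO80 I could combine Xenopus H4 with yeast H2A, H2B and H3. The evidence covers only that enzyme, so for any other I must check the shortcut against a small all-yeast batch.

I will then time sliding on frog and yeast nucleosomes, using identical DNA and saturating enzyme in excess, and cooling both reactions until I can sample the rise. Fitting the fraction remodeled to y = p + (y0 − p)exp(−kt), with start y0 and plateau p, gives each rate constant k. Both sets of grids will use the matched substrate.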